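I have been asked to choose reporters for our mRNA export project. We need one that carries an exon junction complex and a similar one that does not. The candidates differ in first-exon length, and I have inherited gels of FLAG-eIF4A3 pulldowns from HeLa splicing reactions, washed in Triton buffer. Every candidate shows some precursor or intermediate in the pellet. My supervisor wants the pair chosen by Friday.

I cannot choose from these pellets, because eIF4A3 can ride on spliceosomes without gripping the RNA. I will repeat the pulldowns with 1% Empigen BB in the binding step and every wash. That strips loosely recruited eIF4A3 but spares the clamped eIF4A3–MAGOH–Y14 complex, with no crosslinking needed. FLAG-Y14, supplied during parallel splicing reactions, should work too, although it holds RNA only through eIF4A3.

My positive reporter will be one whose spliced mRNA comes down with both baits in Empigen. My negative must splice well yet stay near tag-only background.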